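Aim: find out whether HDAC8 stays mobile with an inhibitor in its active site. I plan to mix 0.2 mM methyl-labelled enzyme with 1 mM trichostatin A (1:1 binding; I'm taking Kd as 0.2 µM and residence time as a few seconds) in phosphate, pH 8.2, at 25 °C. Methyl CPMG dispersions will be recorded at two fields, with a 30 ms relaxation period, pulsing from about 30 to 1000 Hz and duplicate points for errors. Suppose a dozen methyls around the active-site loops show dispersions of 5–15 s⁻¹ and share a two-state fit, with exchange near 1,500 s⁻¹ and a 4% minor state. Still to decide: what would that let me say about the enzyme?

Your signal comes from enzyme methyls, so the first question is how much enzyme escapes the complex. With about 0.8 mM free inhibitor and a Kd of 0.2 µM, only about 0.025% is unbound, some 160 times less than your minor state. Rebinding would occur at roughly 1,200 s⁻¹, temptingly close to your fitted rate. However, dissociation can contribute no more relaxation than the off-rate, roughly 0.3 s⁻¹, far below 5–15 s⁻¹. The residence time would have to be at least tenfold shorter to matter.

Some trichostatin A could precipitate or stick to the tube, but that doesn't rescue this explanation. Reaching 4% unbound enzyme would require free inhibitor to fall to about 5 µM, and exchange would then be only around 10 s⁻¹. The excess could also touch a weak second site, but that departs from your 1:1 binding, and nothing given suggests it. Unchanged dispersions at 0.5 mM inhibitor would be a simple confirmation.

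You could say that inhibitor-bound HDAC8 remains mobile around its active-site loops, with the shared fit consistent with one concerted process. It enters the minor state at about 60 s⁻¹ and returns at about 1,440 s⁻¹, so that state lasts roughly 0.7 ms and lies about 1.9 kcal/mol higher. The complex makes on the order of a hundred or more such excursions per binding event. The data would not by themselves reveal that state's structure, its role in catalysis or release, or whether the free enzyme moves similarly.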